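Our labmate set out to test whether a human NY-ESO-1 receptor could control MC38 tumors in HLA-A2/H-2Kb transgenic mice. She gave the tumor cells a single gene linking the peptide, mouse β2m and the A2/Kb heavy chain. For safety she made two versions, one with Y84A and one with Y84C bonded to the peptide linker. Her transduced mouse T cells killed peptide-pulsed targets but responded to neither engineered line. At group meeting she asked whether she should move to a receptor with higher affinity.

Both versions contain mouse β2m beneath a human peptide-binding groove, so one was never an independent backup for the other. An A2/Kb single-chain trimer built this way can be invisible to a proven TCR with either groove modification. Mouse β2m may destabilize the human domains, or the substitutions may disturb presentation. Since pulsed targets were killed, she should keep the receptor and replace the construct. Supplying full-length antigen is an unreliable escape, even with a ubiquitin tag, possibly because mouse cells process or load the epitope poorly.

The review recommended these steps.

1. Assemble, from the N-terminus, the human β2m leader, the epitope, a 15-residue glycine-serine linker with no cysteine, mature human β2m, a 20-residue glycine-serine linker and membrane-anchored A2/Kb. Leave tyrosine 84 intact and add H74L, counting from the mature heavy chain.
2. Make the same molecule with an unrelated epitope.
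3. Recheck each T-cell preparation on pulsed MC38 expressing untethered A2/Kb, using IFN-γ pretreatment if HLA staining is weak.
4. Stain the new lines for surface human β2m.
5. Run small killing and cytokine assays on both. Read some supernatant undiluted so that a faint response is not lost.
6. Should recognition still fail, change the β2m species and groove residues one at a time, and let specific T-cell activity decide.
7. Add a TCR that barely binds. Trimers can display enough antigen to make weak receptors look good, and this must be checked in each tumor line.
8. Grow engineered and parental tumors in the transgenic mice before attempting therapy. Human β2m does not necessarily cause rejection.

The reviewers cautioned that experience with this design covers little ground, so her own pilot must establish it for her epitope. Success would not reveal which change mattered, and H74L might be dispensable. Nor would it show that the receptor detects naturally processed NY-ESO-1.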